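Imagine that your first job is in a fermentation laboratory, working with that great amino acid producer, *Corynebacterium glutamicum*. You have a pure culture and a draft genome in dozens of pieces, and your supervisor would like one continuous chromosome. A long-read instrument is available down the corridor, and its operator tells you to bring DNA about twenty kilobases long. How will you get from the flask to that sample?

You could smash the cells, but you risk smashing the chromosome too, down to two to eight kilobases. You could be gentle and use detergent, but with this envelope you may wait all day and get nothing.

What I want you to remember is Zymolyase. Yes, that is the yeast reagent, and no, this bacterium doesn't have yeast's beta-1,3-glucan. But a bottle can hold more than the activity it is famous for. This one holds protease as well, and together with detergents it can give you your twenty kilobases.

Here is how you do it. Take 25 millilitres of saturated overnight LB culture and centrifuge at 4,000 g for five minutes. Take the cells up in two millilitres of buffer. That buffer has three detergents, each at two percent: SDS by weight per volume, and Triton X-100 and Tween-80 by volume. It also has 5 millimolar DTT, 250 millimolar sodium chloride, 2 millimolar EDTA and one milligram per millilitre of RNase A. Include thirty units of Zymolyase 100T, which comes to 0.3 milligrams.

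Now underline the temperatures. Start with half an hour at 50 degrees Celsius, hotter than you would treat yeast, because you are trying to help the protease. Follow with three hours at 37, mixing softly once in a while. Watch for the liquid to go gooey, since that is long DNA coming out. Clean it with phenol, chloroform and isoamyl alcohol, and bring it down with isopropanol. Invert your tubes and use wide-bore tips.

Then get the amount from a fluorometer and the size from a pulsed-field or low-percentage gel. A smear under ten kilobases suggests damage, while a watery, DNA-poor lysate suggests the cells stayed shut. Your eventual reads may well be shorter than the gel implies.

How sure are we? The evidence extends to one isolate, and protease is only the plausible explanation. So use the whole recipe, and test any new strain beside a tube lacking Zymolyase.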